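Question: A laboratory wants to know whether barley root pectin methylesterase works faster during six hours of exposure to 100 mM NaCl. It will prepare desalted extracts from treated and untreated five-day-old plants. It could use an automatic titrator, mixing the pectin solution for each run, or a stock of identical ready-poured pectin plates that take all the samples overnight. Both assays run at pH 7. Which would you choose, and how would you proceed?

Model answer: The question concerns a rate under particular conditions, yet the catalyst is removed from those conditions before its rate is read. A uniform assay reveals differences in how much catalyst there is, or lasting changes to it, but loses any reversible influence of its former medium. Desalting strips away the very ions that distinguished the two sets of roots, and identical plates cannot restore the distinction. The laboratory could therefore dismiss a real response.

This is a serious possibility because, in Arabidopsis, salt seems to speed up the pectin methylesterase already present without raising its amount. Barley may differ, so I would choose the titrator, where the reaction mixture is easily varied. I would extract with 500 mM KCl, avoiding NaCl, and assay each of three or more independent extracts with and without 100 mM NaCl, with boiled blanks for both mixtures. A faster rate from the same extract with salt would show direct activation. To learn whether the roots themselves respond, I would blot equal amounts of wall sugar from treated and untreated plants and probe for de-esterified pectin with 2F4, backed by JIM5.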